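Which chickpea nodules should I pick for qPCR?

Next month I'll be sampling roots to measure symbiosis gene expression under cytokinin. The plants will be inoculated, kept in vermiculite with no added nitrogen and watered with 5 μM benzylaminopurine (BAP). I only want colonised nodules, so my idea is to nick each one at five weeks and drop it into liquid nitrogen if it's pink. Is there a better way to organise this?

Freeze half of each structure and section the other half before you pool anything. On BAP, chickpea grows uninfected pseudonodules that also go pink when mature. Mixing them in could dilute infection-related transcripts and make BAP seem to repress your genes.

At sowing, set up three reference groups: BAP without inoculant, solvent without inoculant, and solvent with inoculant. Halve their mature structures, write down the colours and stain a few. That tells you whether your cultivar behaves this way, which can't be assumed for every variety.

At harvest, snap-freeze each RNA half in its own labelled tube. Mount the matching half in 3% agarose, slice it at 100 μm, and use 0.05% toluidine blue at pH 4.4. You want large cells stained dark purple. Smaller cells with nothing stained inside mark a pseudonodule. The stain doesn't identify rhizobia as such, and thinly infected tissue might slip past it.

If the uninoculated references leave you suspicious, take fresh, intact structures and give them 5 minutes in 1% sodium hypochlorite. Rinse, crush, and grow on Bergersen's Modified Medium for 48 hours at 28°C, then inoculate sterile-grown chickpea with what comes up. Handle real nodules in parallel, as their isolates must nodulate for the test to count. Expect bacteria even from pseudonodules, but those won't produce nodules. If isolates from your uninoculated plants do, remove the contamination and start over.

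Why would something with no rhizobial infection be pink at all? The structure forms because cytokinin induces it without infection, but the pigment is unidentified. The colour has simply been seen, without being measured, so you can't assume it is leghaemoglobin.

You don't need that answer to choose your samples. Extract RNA from the halves whose matching sections show infected cells, and leave the others out of the pool.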